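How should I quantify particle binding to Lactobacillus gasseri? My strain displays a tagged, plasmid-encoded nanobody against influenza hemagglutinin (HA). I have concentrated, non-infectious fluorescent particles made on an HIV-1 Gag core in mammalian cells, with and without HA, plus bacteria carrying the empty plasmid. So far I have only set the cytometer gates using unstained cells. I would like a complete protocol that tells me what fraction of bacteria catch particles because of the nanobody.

The most useful change to an ordinary staining protocol is a competing sugar. Particles without their viral envelope protein still carry producer-cell glycoproteins, which probably attach to lectins on lactobacilli. They can even stick more than the complete particles, so using them as a blank makes capture look too small. BSA does not block this interaction.

1. Make PBS containing 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) for samples and controls. Keep some buffer without sugar.
2. Normalize the two particle stocks by p24 content.
3. Dispense 3 × 10⁷ washed bacteria per tube, pairing each strain with each particle type. On the first run, test all four pairings in both buffers.
4. Try 2.5–20 µL of concentrated particles, holding the final volume constant. Pick the dose that best separates capture from both the HA-free and empty-plasmid backgrounds.
5. Allow binding for 4–5 hours at 4°C. This is workable, though not optimized.
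6. Wash the cells. Two 1 mL washes in cold binding buffer are a sensible but untested starting point.
7. Fix in 4% formaldehyde and measure the percentage of fluorescent bacteria.
8. Stain a separate aliquot for the display tag. Perhaps only a third of cells will display the nanobody despite selection, which limits the positive fraction.

If the sugar works, HA-free binding will drop severalfold and look alike on both strains, while HA-particle binding to the display strain will hardly move. Show all four percentages, and calculate capture as display minus empty-plasmid signal with HA particles. You still need that control, since its signal can rise slightly in sugar.

The evidence covers only L. rhamnosus with HIV-1 particles, and the lectin explanation is inferred. Should your background persist, vary the sugar concentration or try a different competitor. Leave sugar out if your binder recognizes mannose or you want total capture, including natural adhesion.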